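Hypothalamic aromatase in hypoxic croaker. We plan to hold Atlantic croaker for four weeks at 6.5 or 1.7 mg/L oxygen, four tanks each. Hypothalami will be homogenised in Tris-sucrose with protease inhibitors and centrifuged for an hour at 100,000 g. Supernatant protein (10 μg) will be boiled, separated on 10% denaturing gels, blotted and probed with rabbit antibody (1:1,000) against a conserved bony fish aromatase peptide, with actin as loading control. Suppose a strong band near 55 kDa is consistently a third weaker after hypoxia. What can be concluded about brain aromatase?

It helps to follow an aromatase molecule through your preparation. It is a cytochrome P450, anchored in the endoplasmic reticulum, mainly of radial glia in the fish brain. When you homogenise in Tris-sucrose without detergent, that membrane breaks and reseals into microsomes, with the enzyme still embedded. During the hour at 100,000 g, those vesicles travel to the bottom of the tube. This is the standard way to pellet microsomes, so by the time you collect the supernatant, nearly all the aromatase has been left behind.

Could enough remain to give your band? Teleost brain is rich in aromatase, and a little could persist in light vesicles, disturbed pellet or clipped soluble forms. But protease inhibitors limit clipping, and any carryover would depend on handling as well as on the amount in the tissue. A small change in that carryover could easily produce a one-third difference. Actin would look fine throughout, because plenty of it is soluble.

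That also raises the question of what the antibody is seeing. A strong band from only 10 μg of cytosol makes cross-reaction a serious possibility, and the region near 55 kDa is crowded with abundant proteins, including tubulin. Such a protein could respond consistently to four weeks of hypoxia. Peptide blocking wouldn't settle this, because it also blocks antibodies that cross-react through the same binding site.

As planned, you could conclude only that an immunoreactive protein in the soluble fraction falls by a third. It is probably either another protein or an unrepresentative trace of aromatase, so you couldn't say that brain aromatase has declined. Keep the pellet and blot resuspended microsomes, or use a detergent lysate of whole hypothalamus, normalising to total protein. Check that the band is strongly enriched in pellet over supernatant, and confirm any decline with an inhibitor-sensitive tritiated-water aromatase assay.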